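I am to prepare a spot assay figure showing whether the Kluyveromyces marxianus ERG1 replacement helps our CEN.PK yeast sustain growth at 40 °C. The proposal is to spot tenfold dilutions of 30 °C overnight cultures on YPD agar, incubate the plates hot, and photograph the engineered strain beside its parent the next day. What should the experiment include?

Those spots would show only the first day after the shift. In liquid YPD at 40 °C, this replacement produces no detectable improvement in 24-hour density until the third daily passage. Whether agar gives a similar delay is an open question, but I clearly can't reject the gene because two rows of spots look alike.

I'll anchor the figure in liquid culture. Five colonies per strain will go into separate 30 °C precultures, then into 20 mL of YPD at OD600 0.1, shaken at 200 rpm and 40 °C. Each day I'll record the 24-hour density and move enough cells into fresh medium to return to 0.1, continuing for seven passages. I'll test each day's difference with a two-sided Welch's t-test.

To check what the plates can detect, I'll spot both the original precultures and the seventh-passage cultures. I must equalise OD600 before making the dilutions, or a denser flask will give heavier spots just by supplying more cells.

The photographs will accompany the density plot, and I'll draw my conclusion about sustained growth from the stabilised liquid cultures.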